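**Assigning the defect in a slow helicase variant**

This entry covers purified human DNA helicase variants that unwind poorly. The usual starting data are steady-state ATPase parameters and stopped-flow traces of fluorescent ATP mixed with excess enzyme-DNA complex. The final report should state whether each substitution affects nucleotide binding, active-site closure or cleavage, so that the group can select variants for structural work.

Establish that each protein retains the fluorescent product before assigning a closure defect. A variant that merely holds diphosphate more weakly can lose its slow phase while closing normally, because dimming on release offsets the closure signal.

1. **Determine diphosphate affinities for wild type and every variant on DNA.** For each candidate label, plot kobs against diphosphate concentration. The slope is kon, the intercept is koff, and Kd = koff/kon. Intercepts are unreliable, so verify koff by displacement with unlabeled ADP. Km is no substitute.

2. **Work out retention as fD ≈ [E]/([E] + Kd).** Use post-mixing concentrations. With fast binding, the slow amplitude is roughly fD × ΔFD − fT × ΔFT, where each term is occupancy times fluorescence enhancement, for product (D) or initial triphosphate complex (T). Low retention can therefore flatten or reverse the phase.

3. **Adopt the label best retained across the proteins.** This decision matters most, so aim for Kd well below [E]. The triphosphate must be cleaved and bind several times faster than the following step. To favor full occupancy, saturate with DNA and maximize enzyme, keeping at least a four- to fivefold excess over nucleotide.

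4. **Run a matched diphosphate control.** Reaching the same final fluorescence suggests that both reactions finish in the same complex.

5. **Collect quench-flow and phosphate biosensor time courses.** These time cleavage and phosphate release. Agreement with the slow phase leaves both closure and cleavage as possible bottlenecks.

6. **Substitute ATPγS with the same label.** Verify that hardly any is hydrolyzed during acquisition. A phase that remains points to a change before chemistry. Check for a limiting rate at high enzyme and persistence with a single isomer, to guard against simple binding and label heterogeneity.

Compare variants using one analog, since rates are analog-specific and dyes may report different movements. Where retention stays poor, fit release explicitly and report closure as unresolved. Assays intended to measure product release are exempt from this choice of label.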